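In one mouse line, a piece of DNA inserted into the Atf4 gene disrupts the splicing of its RNA. The insert is meant to sit harmlessly until an enzyme deletes the gene. Instead, control animals already lack the protein, and deletion appears to change nothing.

A binding assay can mislead similarly. Bacteria designed to catch particles by a surface protein are checked against particles without that protein. These blanks can cling unexpectedly well, probably through sugars, making specific capture look weak. In both cases the comparator supplies some of the result expected from the treatment.

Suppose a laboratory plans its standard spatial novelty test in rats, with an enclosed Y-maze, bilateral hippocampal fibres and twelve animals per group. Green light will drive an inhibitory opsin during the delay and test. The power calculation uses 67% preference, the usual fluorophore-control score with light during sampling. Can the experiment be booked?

The comparator again carries everything except the final active component, and what remains may be enough to shift the outcome. Illumination matches the insert or sticky blank, while silencing matches deletion or specific capture. Should illumination abolish preference, the hippocampus would seem dispensable.

Opsin-free mice can fall to chance with blue light during the delay and test, despite normal preference after sample-phase light. Distraction is the probable explanation. Rats and green light may differ, so settle the matter before booking. Run tethered, opsin-free rats in three groups: unlit, lit during sampling, and lit during delay and test. Continue only if the third clearly exceeds 50%, and replace 67% with its mean. Detecting complete abolition then requires about 16 × SD²/(mean − 50)² rats per group.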